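Taking the sequencing peak as the cut site would be an easy mistake in Bacillus subtilis lacking RNase J1. Libraries that capture monophosphate ends cannot see a cut that leaves a hydroxyl. They record it only once an unknown activity has removed two nucleotides, giving the wrong position and chemistry.

Then there is PTEN, an enzyme whose oxidation is followed on antibody blots. S-nitrosocysteine makes its band fade without a matching oxidized band appearing, probably by concealing the antibody's binding site. As with the RNA, the molecule is still there in a form that the assay handles badly.

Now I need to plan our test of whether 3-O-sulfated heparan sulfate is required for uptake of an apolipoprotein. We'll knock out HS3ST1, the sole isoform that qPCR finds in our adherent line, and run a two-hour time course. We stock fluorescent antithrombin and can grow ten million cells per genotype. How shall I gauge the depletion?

I want to say that all forms have gone, and a detector with structural preferences can't separate gone from unrecognized. Antithrombin would be my capture step or antibody, and its nonbinding motifs my hydroxyl ends or hidden PTEN. Staining would flatter the knockout, tempting me to exclude 3-O-sulfation if uptake persisted. PTEN can be chemically reduced back into view, but I have no such trick, so I need another detector.

An HS3ST1 knockout can lose antithrombin binding, show no other isoform, and still hold most of its measured 3-O-sulfated material, from an unidentified source. I'll purify heparan sulfate from four million cells per genotype, add carbon-13 standards, digest with heparin lyases I and II, and quantify disaccharides and tetrasaccharides by LC-MS/MS. Without those measurements, normal uptake would tell me only that HS3ST1-dependent, antithrombin-binding sites are dispensable.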